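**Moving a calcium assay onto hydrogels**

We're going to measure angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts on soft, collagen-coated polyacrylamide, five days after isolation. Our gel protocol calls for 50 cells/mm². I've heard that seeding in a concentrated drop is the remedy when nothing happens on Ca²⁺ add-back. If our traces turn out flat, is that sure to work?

No, but try it first. On glass, sparse cultures of these cells are myofibroblast-like, with weaker release and no measurable entry, whereas those above about 300 cells/mm² show entry. That dependence has not been established for soft or coated surfaces.

**Run a paired check.** Flat traces at a single density cannot tell you whether the gel or the seeding is responsible. Divide one pre-plated preparation between identical gels, seeding some as usual. On the rest, remove standing liquid and apply 10,000 cells in 10 µL, within a circle about 6 mm across. Incubate humidified for 1–2 hours before adding 1–2 mL of medium. On day 5, confirm by nuclear counts that the central fields exceed about 300 cells/mm², and record both sets.

**Act on the outcome.** Should entry be absent from both, examine α-smooth muscle actin, dye loading, your angiotensin II stock and entry evoked by thapsigargin. Should both show it, use whichever gives the α-smooth muscle actin phenotype you want. Should it appear only in dense cultures, adopt dense seeding for all your gels.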